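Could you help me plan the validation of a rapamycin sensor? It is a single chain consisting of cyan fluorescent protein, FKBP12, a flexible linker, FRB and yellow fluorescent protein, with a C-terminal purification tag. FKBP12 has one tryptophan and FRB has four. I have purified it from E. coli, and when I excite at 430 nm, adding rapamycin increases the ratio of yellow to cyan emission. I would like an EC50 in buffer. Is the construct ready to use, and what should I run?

Keep your construct and titrate it using the yellow-to-cyan emission ratio. Putting the tryptophan-rich domain first and avoiding a second label matter when the signal comes from releasing contact quenching of an exposed organic dye. Your chromophores are enclosed in fluorescent protein barrels, beyond the reach of the binding domains' tryptophans. This is a FRET sensor, which needs both fluorophores, so the usual procedure applies.

1. Run a gel to confirm that the protein is full length. Cleaved material adds fluorescence that does not respond properly.
2. Record emission from 460 to 600 nm with excitation at 430 nm, with and without saturating rapamycin. Cyan emission near 475 nm should fall as yellow emission near 527 nm rises.
3. Choose the lowest sensor concentration that reads reliably above the blank. Use PBS with 0.05% Tween 20 to limit sticking, and keep the pH and temperature constant.
4. Prepare threefold rapamycin dilutions from 1 µM down to about 10 pM, in triplicate. Match the DMSO in every well, and include wells without drug and wells without sensor.
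5. Read the plate repeatedly until the ratios stop changing. The lowest concentrations will take longest.
6. Excite the yellow protein directly near 500 nm. Its emission should remain roughly constant across the titration, which checks for protein loss and solvent effects.
7. Subtract the blank from each channel, calculate the ratio, and fit R = Rmin + (Rmax − Rmin)/(1 + (EC50/L)^h), where L is the rapamycin concentration and h is the slope factor. Check that the data reach both plateaus.
8. Repeat with less sensor. If the EC50 falls, the sensor was depleting free drug, so dilute further or report the value as an upper limit.

Report the EC50 with its confidence interval, the ratio range and the assay conditions.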